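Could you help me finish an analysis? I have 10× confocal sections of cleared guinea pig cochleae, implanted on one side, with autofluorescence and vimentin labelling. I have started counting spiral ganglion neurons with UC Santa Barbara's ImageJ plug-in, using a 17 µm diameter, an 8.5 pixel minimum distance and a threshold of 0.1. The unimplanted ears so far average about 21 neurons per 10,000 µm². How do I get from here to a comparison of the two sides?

Keep your present settings for both ears and use the counts as they stand. This plug-in, ITCN, overcounts substantially when it runs at threshold 0.0, as the version on the official ImageJ website reportedly always does. You are using the Santa Barbara version at 0.1, so that cause is absent. The 0.63 conversion meant for counts made at 0.0 would wrongly remove over a third of your neurons.

1. Confirm that the width and minimum distance suit your pixel size, and that the image scale is correct in every stack.

2. Choose about five mid-modiolar sections per region. Leave out any in which the electrode casts a shadow, since hidden cells would look like lost cells.

3. Trace Rosenthal's canal in each section, record its area in µm², and run the count inside the outline.

4. Calculate 10,000 × count / area to obtain neurons per 10,000 µm². Your unimplanted mean is already close to the expected value of about 20.

5. As routine quality control, ask someone who has not seen the automated results to count a subset of the same outlines from every turn. Divide their total by the plug-in's total. You should expect a value near 1. Examine each turn separately if you intend to make regional claims, because agreement can vary along the cochlea.

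6. Average the sections within each region of each ear, then compare the implanted and unimplanted sides in a paired analysis. Your sample size is the number of animals, because sections from one ear are not independent. Give the mean difference with its confidence interval.

7. In your methods, state where the plug-in came from, list its settings including the threshold, and say that no threshold conversion was applied. Find out the same details for any published densities you set beside yours.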